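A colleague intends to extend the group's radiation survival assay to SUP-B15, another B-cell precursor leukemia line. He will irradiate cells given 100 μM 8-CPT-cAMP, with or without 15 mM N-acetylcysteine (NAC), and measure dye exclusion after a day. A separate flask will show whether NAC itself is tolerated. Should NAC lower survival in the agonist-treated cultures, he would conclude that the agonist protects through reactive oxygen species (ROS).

That conclusion would not follow. NAC and 8-CPT-cAMP jointly kill unirradiated REH, NALM-6, 697 and patient cells, so he should keep them apart in this closely related line too. Their toxicity produces the very drop in survival he is looking for, while a flask with NAC alone can look healthy.

I recommend trying 100 μM ascorbate, which is compatible with the agonist in REH. His tolerance test should become four unirradiated cultures at equal pH, containing vehicle, agonist, ascorbate or both. Extra propidium iodide uptake in the combination at 24 hours means choosing another scavenger.

He must also show that ascorbate lowers ROS in his irradiated cells, using CellROX Green at two hours and 25–50 μM hydrogen peroxide for 30 minutes as a positive control.

The analysis should express killing as 1 − (irradiated viability / matched unirradiated viability) and compare the proportion prevented by the agonist with and without scavenger. If ascorbate adds no death and lowers ROS, he should proceed with it. If it fails either test, he should replace it.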